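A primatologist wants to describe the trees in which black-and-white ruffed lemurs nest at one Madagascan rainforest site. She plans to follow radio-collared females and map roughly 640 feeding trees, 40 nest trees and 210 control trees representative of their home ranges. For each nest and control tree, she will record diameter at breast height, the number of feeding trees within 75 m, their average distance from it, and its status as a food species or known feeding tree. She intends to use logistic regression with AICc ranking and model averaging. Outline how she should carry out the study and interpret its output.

This design compares used trees with available ones, and one concern is that correlated predictors could obscure each other's effects. Feeding-tree count and average distance sound redundant, but within a fixed radius they need not be. Randomly scattered trees average 50 m from the centre of a 75 m circle regardless of their number. Clumping can introduce correlation, but it would need to reach roughly 0.7 to be troublesome, and nothing here forces that. Food species and known feeding tree overlap more directly, since one contains the other, but they remain separable if enough food-species trees go unused. Variance inflation factors and a cross-tabulation will check both pairs.

She can proceed as planned. She should locate nests and feeding trees through comparable follows of each female, sample controls from the same ranges, and measure both classes identically, treating average distance as undefined where no feeding tree lies within 75 m. With 40 nests, candidate models should contain about four predictors at most, with continuous variables standardized and a null model included.

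She should report AICc weights and model-averaged coefficients with confidence intervals. Positive diameter and count coefficients would mean that nest trees are larger and have more feeding trees nearby than available trees do. These describe relative selection at this site, since absolute probabilities depend on the number of controls sampled.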